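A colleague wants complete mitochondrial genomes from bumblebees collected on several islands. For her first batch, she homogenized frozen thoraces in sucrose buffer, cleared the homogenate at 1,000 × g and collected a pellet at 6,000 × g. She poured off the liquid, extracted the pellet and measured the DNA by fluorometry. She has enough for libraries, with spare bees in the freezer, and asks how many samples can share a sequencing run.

That depends on the mitochondrial share of her DNA, which fluorometry cannot reveal. She may have poured away the best fraction. In moth thorax, much nuclear DNA stays suspended at 1,000 × g and comes down at 6,000 × g, making that pellet no richer in mitochondrial DNA than whole tissue, and possibly poorer. The enriched material comes from the liquid above it. Bees may behave similarly, but the evidence is from one moth species, so she should calibrate on spare specimens.

Each spin takes 10 minutes at 4 °C.

1. Dounce-homogenize about three thoraces from one maternal lineage in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Reserve some homogenate.
2. Remove cuticle and debris at 1,000 × g.
3. Divide the supernatant among four tubes and spin them at 2,000, 4,000, 6,000 and 8,000 × g, respectively. Save these pellets only for checking.
4. **Transfer each supernatant to a new tube and spin at 13,000 × g.** These pellets are the candidates for sequencing.
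5. Extract DNA from all pellets and the reserved homogenate, then run qPCR for a mitochondrial gene and a single-copy nuclear gene.
6. Calculate ΔCt = Ct(nuclear) − Ct(mitochondrial), followed by enrichment, E = 2^(ΔCt of fraction − ΔCt of homogenate).
7. Adopt the middle force whose final pellet has the highest E while still supplying enough DNA for a library.

If p is the mitochondrial read fraction without enrichment, she can expect roughly Ep/(1 − p + Ep) afterward. Because qPCR can overstate the gain, she should sequence a pilot library before deciding how many bees to pool. Even a good preparation may give mostly non-mitochondrial reads.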